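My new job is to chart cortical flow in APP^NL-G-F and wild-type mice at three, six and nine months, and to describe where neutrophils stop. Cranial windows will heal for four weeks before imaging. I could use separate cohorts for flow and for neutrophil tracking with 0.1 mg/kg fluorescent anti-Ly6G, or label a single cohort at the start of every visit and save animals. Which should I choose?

Fresh surgery would be the obvious worry, but four weeks allows the acute inflammation to settle. What holds my attention is that, with one cohort, every point on my supposedly natural time course would come from cells with something bound to them. A probe can leave cells alive and still change how they work. SiR-actin can make cultured cells bulge while they divide on schedule, probably because it stabilises the filaments it stains.

For me, a normal neutrophil count would be as falsely reassuring as that normal division. If coated neutrophils lodge less readily, the mice with most blockages will improve most. My curves would separate too little, and I might date the onset too late.

I will use separate cohorts. Even this non-depleting dose can boost flow in amyloid mice without doing so in wild-types, probably through weaker adhesion, so identical injections would not protect the comparison. The deficit at each age will come from antibody-free animals, with stalls counted as shadows in dyed plasma. Reports from different labs conflict, so I will check the effect in the tracking cohort at its first visit. That means measuring the same vessels before and after antibody or vehicle, and testing for a genotype-by-treatment interaction.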